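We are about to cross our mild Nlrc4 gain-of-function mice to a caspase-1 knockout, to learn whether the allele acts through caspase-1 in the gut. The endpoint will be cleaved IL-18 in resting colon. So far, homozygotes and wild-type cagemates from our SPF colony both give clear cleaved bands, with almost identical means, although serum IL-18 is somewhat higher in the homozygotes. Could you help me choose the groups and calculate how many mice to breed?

You need a measurable colon phenotype before you can ask whether deleting caspase-1 removes it. Commensals are probably inducing enough IL-18 in both genotypes to obscure yours, so a power calculation from these means would mislead you.

Your serum result helps justify germ-free rederivation. Without microbes, wild-type IL-18 should drop close to zero while the mutant's may persist. Have heterozygous embryos transferred into germ-free fosters, intercross the offspring, and verify sterility by culture and 16S PCR. Budget several months.

Compare age- and sex-matched homozygotes and wild types, both germ-free and SPF. Assay whole colon in one batch, normalize to protein, and blot each mouse for 18 kDa IL-18. Test whether the genotype gap is larger germ-free than SPF. Precedent is slim, so this interaction and the fall in wild-type levels are your checks.

If a gap opens, use its size and variance to power the cross. Run that germ-free too, with both Nlrc4 genotypes, each with and without caspase-1. Dependence predicts that the gap closes in the knockouts.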